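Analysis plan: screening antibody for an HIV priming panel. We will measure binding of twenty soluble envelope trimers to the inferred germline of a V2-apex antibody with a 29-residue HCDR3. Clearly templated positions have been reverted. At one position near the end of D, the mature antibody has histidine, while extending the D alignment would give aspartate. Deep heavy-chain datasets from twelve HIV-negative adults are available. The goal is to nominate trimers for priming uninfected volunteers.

Every naive B cell acquires its junction through a separate round of trimming and nucleotide addition. Alignment addresses only the event in our original donor, whereas volunteers may mostly carry neither histidine nor aspartate. Retaining histidine could also flatter weak trimers. We will therefore assign this position by its frequency in the twelve repertoires.

The search pattern will extend from the D motif to the anchored, J-encoded end of HCDR3, with spacing fixed and a wildcard at the unresolved site. Mutated D positions may match either germline or mature residues, and the V-D junction will be unrestricted. We will examine 29-residue loops first and add neighboring lengths if necessary, since such precursors can be rarer than one in a million.

After collapsing clonotypes within donors, we will calculate each amino acid's share of all matches. The largest share determines the construct, even if binding disappears. Sparse counts, near ties or dependence on one donor will be reported as uncertainty.

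This choice has not been shown to improve human priming. Nominated trimers will also be tested against varied natural junctions.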